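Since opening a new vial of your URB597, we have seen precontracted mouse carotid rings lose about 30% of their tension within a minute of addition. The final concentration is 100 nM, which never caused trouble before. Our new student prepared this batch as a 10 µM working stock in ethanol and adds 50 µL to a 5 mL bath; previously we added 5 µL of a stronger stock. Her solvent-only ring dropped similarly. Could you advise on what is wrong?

The ethanol is almost certainly responsible. Adding 50 µL to a 5 mL bath gives 1% ethanol, about 170 mM, which is ten times your previous amount and enough to relax precontracted arteries. Your student's calculation of 100 nM is correct, and her solvent-only ring shows that the drop happens without URB597, so there is no reason to suspect the new vial.

Make a 100 µM working stock and return to adding 5 µL, which gives 100 nM in 0.1% ethanol. Prepare it from the powder or concentrated stock, since the 10 µM solution is too dilute. If your rings prove sensitive even to that, 2.5 µL of 200 µM halves the solvent. Always give controls the same volume.

To confirm, compare 5 and 50 µL of ethanol alone on precontracted rings, then try 5 µL of the new stock. Only the 50 µL addition should cause the rapid drop. If 5 µL of ethanol also does, try a fresh bottle and check that hers is not denatured. DMSO at 0.1% or less, with its own control, is a good fallback.

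Repeat the experiments run at 1% ethanol, as subtracting the vehicle response will not correct for the altered starting tone. Writing both the stock concentration and the addition volume into the protocol should prevent a recurrence.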